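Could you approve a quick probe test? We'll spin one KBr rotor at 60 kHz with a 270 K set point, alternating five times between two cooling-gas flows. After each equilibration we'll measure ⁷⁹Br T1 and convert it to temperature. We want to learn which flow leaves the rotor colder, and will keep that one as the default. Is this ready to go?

Slow drift might seem the obvious threat, but alternating the flows separates it from a real difference.

What catches my eye is that every repeat uses the same thermometer, so a faulty scale would go unnoticed. Near room temperature, KBr T1 can exaggerate differences by half and depart from the shift thermometer by roughly 10 K. The reason is unsettled and other groups' findings are mixed, so numerical temperatures need checking against the shift and methanol.

That may well happen in your probe, but it only spoils answers that depend on the scale's position or spacing. Yours depends on order. T1 lengthens as KBr cools, and shifting or stretching the scale cannot exchange colder for warmer. Run the test as written, and choose the flow that gives the consistently longer T1.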